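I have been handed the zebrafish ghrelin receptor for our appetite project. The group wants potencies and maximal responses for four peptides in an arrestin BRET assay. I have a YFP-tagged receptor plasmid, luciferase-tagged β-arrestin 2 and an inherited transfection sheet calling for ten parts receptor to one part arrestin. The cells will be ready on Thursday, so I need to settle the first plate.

The human receptor is constitutively active, so ours may be too. In excess, it could capture arrestin beforehand and make good peptides look inert. That reasoning comes from tagged P2Y1 in one cell line, so I need to test it here.

I'll fix arrestin at 100 ng and span 1–1,000 ng receptor, balanced with empty vector. Each level gets vehicle, saturating ghrelin and an inverse agonist. If a high baseline only moves downward, I have too much receptor. I'll profile the peptides wherever ghrelin gives the largest repeatable rise over vehicle.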